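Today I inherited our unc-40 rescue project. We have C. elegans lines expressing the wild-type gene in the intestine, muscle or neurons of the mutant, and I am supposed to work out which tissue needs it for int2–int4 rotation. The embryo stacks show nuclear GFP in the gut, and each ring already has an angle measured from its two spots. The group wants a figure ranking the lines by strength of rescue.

Most people would begin by comparing those angles across lines. But unrotated rings can hold dorsal and ventral nuclei, so a useless transgene could appear to rescue. Before ranking anything, I need new stacks with intestinal and general membrane markers. In cross-section, I'll locate the midline from the ventral neurons and the hypodermis between the dorsal muscles. Rescue requires both cell borders to swing off it together, giving a top and a bottom cell. I'll also film from before rotation to verify that the right cell goes dorsally, since a backward turn isn't rescue.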